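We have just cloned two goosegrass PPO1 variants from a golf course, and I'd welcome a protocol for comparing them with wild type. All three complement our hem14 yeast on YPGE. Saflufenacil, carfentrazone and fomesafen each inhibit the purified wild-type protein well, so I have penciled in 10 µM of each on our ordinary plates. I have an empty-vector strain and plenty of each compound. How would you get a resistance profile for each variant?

At 10 µM on a single medium, wild type may grow happily, leaving you no difference to see. Intact yeast can take several hundred times the enzyme IC50, and the best pH depends on the herbicide.

Saflufenacil probably enters in its uncharged form, whose fraction is 1/(1 + 10^(pH − pKa)). With a pKa of 4.4, that is about 96% at pH 3, 20% at pH 5 and 2.5% at pH 6. Carfentrazone, however, gets weaker at pH 3, which the formula does not predict, so you have to test each compound.

1. Autoclave two lots of YPGE and let them cool before adjusting one to pH 3 and the other to pH 6. Heating agar with acid degrades it.
2. Make 100 mM stocks in DMSO, and write down whether you have carfentrazone ester or acid. Your starting plates are 500 µM saflufenacil at pH 3 (5 mL per liter) and 100 µM carfentrazone at pH 6 (1 mL per liter). Check that nothing precipitates.
3. Give every condition a solvent-only partner at the same pH, which means 0.5% and 0.1% DMSO for those two. Confirm that your three goosegrass strains grow there and the empty vector fails.
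4. Now do the decisive experiment with wild type alone. Halve and double the doses at both pH values, and keep the condition for each herbicide that all but stops growth. My suggested numbers are rough guides from one enzyme and one yeast background, so let your own plates decide.
5. Run both variants alongside wild type under those conditions, with about four independent transformants each, judging growth against the partner plates.

Try fomesafen up to 500 µM at both pH values, but be ready for no inhibition. Uptake, efflux or metabolism might be responsible, though the cause is unknown. If wild type survives, use purified proteins or whole plants for that herbicide. Finally, don't read the plate doses as relative potency or as resistance levels on the turf.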